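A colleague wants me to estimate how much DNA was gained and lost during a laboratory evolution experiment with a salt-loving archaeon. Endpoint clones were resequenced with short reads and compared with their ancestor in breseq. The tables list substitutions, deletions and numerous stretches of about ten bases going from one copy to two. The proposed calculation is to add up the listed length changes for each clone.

Before summing, I need to know what lies between those copies. Haloarchaea often harbour active insertion sequences, and ten bases is about the length of target that many duplicate. breseq can reduce such an insertion to its repeat, probably because reads from inside the element align elsewhere. Each entry I score as ten bases could really be a thousand or more, which would overwhelm my estimate of gains.

I'll therefore treat duplications matching this organism's target lengths as probable element insertions, even without a label. If those lengths are undocumented, I'll look for sizes shared by unrelated loci, setting aside expansions of existing repeats.

Next I'll check whether clipped reads and mates connect each site to both ends of an element. For each size class, flanking PCR with a long extension and an ancestral control will measure the gain, and end sequencing will identify the insert.

Each insertion contributes its element length plus one target length, counted once. Some candidates may be simple tandem repeats, and I don't know what fraction, so verified and inferred gains get separate columns.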